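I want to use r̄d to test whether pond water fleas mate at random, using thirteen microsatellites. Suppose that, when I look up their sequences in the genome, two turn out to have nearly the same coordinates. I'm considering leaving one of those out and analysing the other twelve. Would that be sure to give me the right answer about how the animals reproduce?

The customary analysis counts every marker as independent, but overlapping ones are tightly linked and likely to exaggerate clonality by some unknown amount. Such overlap is known from a fungal panel, so check the exact boundaries in your animals.

No, dropping one isn't guaranteed to work, although it is the first thing to try. It removes that overlap, but may cost power, and pooled lineages can still create association. Redefine genotypes on twelve markers, clone-correct, run 999 permutations, and repeat with the other partner. If the conclusion differs from the thirteen-marker one, adopt the pruned result and say whether weaker power might explain it.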